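An endotoxin test is meant to warn you of bacterial material in a preparation, such as vesicles collected from cultured worms. But it responds to lipopolysaccharide, which mycoplasma don't make. Those bacteria can ride along with your vesicles and never register.

Now take the "universal" PCR primers that identify influenza subtypes. Validated mostly on bird viruses, they can fail on European pig swabs full of virus, probably because they fit swine lineages poorly. Both tests work on the familiar form, and both can give you nothing when its relative turns up.

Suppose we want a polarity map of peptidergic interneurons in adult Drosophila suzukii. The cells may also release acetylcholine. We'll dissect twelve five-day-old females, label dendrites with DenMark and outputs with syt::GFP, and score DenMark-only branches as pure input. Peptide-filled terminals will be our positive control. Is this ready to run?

Look at what that control covers: one form of a target that may come in two. Peptides travel in dense-core vesicles, our equivalent of ordinary bacteria or bird viruses. Acetylcholine occupies small clear vesicles, which could be our mycoplasma or swine lineage. If they go unseen, we'll erase real outputs from the map.

In larval D. melanogaster CCAP neurons, arbors with little syt::GFP do make output synapses, probably because the reporter mainly accompanies peptide vesicles. For our species that's only a suspicion, but glowing terminals can't dismiss it. So add nsyb::GFP, another vesicle reporter, and compare it with peptide staining in single cells. Treat branches with DenMark and nsyb::GFP but no peptide as possibly mixed. Then settle those by electron microscopy, where a true output should show clear vesicles clustered opposite a postsynaptic thickening.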